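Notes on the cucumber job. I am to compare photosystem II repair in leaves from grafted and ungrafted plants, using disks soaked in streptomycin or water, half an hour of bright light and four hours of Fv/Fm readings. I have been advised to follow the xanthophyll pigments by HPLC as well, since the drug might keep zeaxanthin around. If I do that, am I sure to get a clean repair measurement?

No. HPLC will detect zeaxanthin retention whatever its cause, but won't remove it. In detached Arabidopsis, pea and tobacco leaves, streptomycin slows zeaxanthin epoxidation after moderate light stress, even when Fv/Fm matches controls, and largely stops it after severe stress. Cucumber is unsettled, so I'll assume neither outcome. I'll freeze treated and water disks at every reading and calculate the de-epoxidation state from zeaxanthin, antheraxanthin and violaxanthin as 100 × (Z + 0.5A)/(V + A + Z). I'll credit a recovery gap to repair alone only where those values match throughout recovery.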